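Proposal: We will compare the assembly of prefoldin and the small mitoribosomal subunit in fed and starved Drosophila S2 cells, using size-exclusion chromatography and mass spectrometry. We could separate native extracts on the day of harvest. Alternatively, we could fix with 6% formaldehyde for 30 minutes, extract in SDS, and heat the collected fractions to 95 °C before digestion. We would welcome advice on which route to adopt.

Review: Most readers will worry that crosslinks hinder peptide identification, but heating the fractions largely reverses them.

My concern is that the second route asks two different assemblies to withstand a treatment designed to dissolve things. Such steps act on more than their intended target, and the least firmly attached components are lost first. Filtering concentrated baculovirus, a delivery vehicle, can similarly spare its gene delivery while crippling protein delivery, probably by releasing cargo held loosely inside its envelope.

Here, anything that formaldehyde fails to join will separate in SDS. Prefoldin could look reassuringly intact while the mitoribosome appears unassembled in both groups, hiding any effect of starvation.

I recommend the native route. In human cells, this fixation preserves prefoldin but leaves small mitoribosomal proteins and most of matrix-facing Complex I eluting as monomers, probably through inadequate crosslinking. That comes from one cell line, so in flies it remains a suspicion. If the authors want fixation, they should establish that it works in each compartment by running fed cells both ways and calibrating the column in each buffer. They should inspect peak positions as well as correlations, since similarly sized monomers also co-elute. Any complex that is large natively but near monomer mass in SDS should be measured natively.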